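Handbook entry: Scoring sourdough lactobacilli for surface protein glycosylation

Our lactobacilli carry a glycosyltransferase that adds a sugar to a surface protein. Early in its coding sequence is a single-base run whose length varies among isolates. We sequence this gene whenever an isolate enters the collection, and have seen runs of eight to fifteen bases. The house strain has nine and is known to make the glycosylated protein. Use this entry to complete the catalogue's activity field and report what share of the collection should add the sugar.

Most people begin by marking every in-frame length ON. That can overcount active isolates, because the run also encodes part of the enzyme. Three more bases insert an amino acid, which can abolish activity even though the protein is translated to its end.

1. Keep separate columns for reading frame and function, so that one is never mistaken for the other.
2. Calculate d = n − 9, where n is the observed length. Nine is the reference because its activity has been demonstrated.
3. Predict ON when d is zero and the gene is otherwise identical, since it encodes the proven enzyme.
4. Predict OFF when d is not divisible by three. A very late frameshift might spare an enzyme, but this run lies early.
5. Enter twelve and fifteen as "in frame, function unresolved" and exclude them from the ON count. This step matters most, because every such isolate could be a false ON. In binary exports, leave the value missing.
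6. Assay several independent isolates of each unresolved length beside active and frameshifted controls. Recheck the run in the assayed cultures, since it can slip during growth.
7. Before accepting a negative, confirm that the surface protein is present, as its expression may switch independently. Use denatured samples or mass spectrometry, because neighbouring sugars can hide antibody targets on whole cells.
8. Call a length ON if the sugar is consistently present and OFF if it is consistently undetectable. If isolates sharing an allele disagree, examine other pathway genes.
9. Until then, report A/N to (A + U)/N, where A counts ON isolates, U unresolved isolates and N all isolates. The width shows how much rests on untested alleles.

The evidence for this sensitivity comes from a single enzyme. Ours may tolerate extra residues, and step 6 is how we find out.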